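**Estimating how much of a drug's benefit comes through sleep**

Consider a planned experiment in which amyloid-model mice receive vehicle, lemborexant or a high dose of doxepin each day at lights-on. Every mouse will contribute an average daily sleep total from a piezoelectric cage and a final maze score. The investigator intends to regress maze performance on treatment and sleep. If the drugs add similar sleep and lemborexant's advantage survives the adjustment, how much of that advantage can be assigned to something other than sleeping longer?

The regression can answer this only if a recorded minute of sleep means the same thing in each group. Here it does not. Piezo systems judge sleep from movement and breathing, and in these mice they overestimate it more with high-dose doxepin than with lemborexant, most notably in the dark phase. Misreading of quiet wakefulness is one unproven explanation. Whatever the cause, the arithmetic is the same:

Piezo difference between drugs = true sleep difference + difference in bias.

The two terms on the right can cancel. The model then sees no sleep difference to adjust for and credits the advantage to treatment, even if longer sleep produced it. Adding mice to the piezo cages does not remove this error. The essential step is to measure sleep under each drug by EEG/EMG.

1. Fit a subset with electrodes and let the animals recover for 5 days.
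2. Record 3 days each of vehicle, doxepin and lemborexant, using the doses and dosing time of the main experiment. Collect piezo data at the same time.
3. Balance the treatment sequence across animals, and separate treatments by enough time to clear each drug. Three days is a starting point.
4. Classify 10-second epochs as wake, NREM or REM. Tabulate them hourly and for the light and dark phases.
5. Subtract EEG sleep from piezo sleep for each animal, treatment and phase to obtain the bias.
6. Put a confidence interval on the between-drug difference in EEG sleep. Regard the drugs as matched only if it excludes differences that are substantial compared with the sleep gained.
7. If a substantial difference appears, the first thing to try is dose adjustment guided by EEG, followed by another check. If the interval is too broad to judge, enlarge the subset or call the match unconfirmed.

This work costs surgery and manual scoring, but the intended claim depends on it. Assign the maze advantage to something beyond duration only if it appears at doses matched by EEG/EMG. Without that match, describe the covariate as "piezo-estimated sleep" and give no figure for a duration-independent benefit.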